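Co-purification is meant to reveal whether two proteins associate: capture one by its tag, and look for the other. Tags on both C termini serve well for one pair of bacterial shell proteins, yet understate association in a related pair. Cleavage probably contributes, while part of the loss remains unexplained.

Another kind of tag lets researchers destroy a protein on demand. On one membrane transporter, it leaves most of the protein in the wrong compartment, possibly by disturbing trafficking, although the cells grow normally. Both tags change their carriers despite reassuring signs, whether success in a relative or apparent health.

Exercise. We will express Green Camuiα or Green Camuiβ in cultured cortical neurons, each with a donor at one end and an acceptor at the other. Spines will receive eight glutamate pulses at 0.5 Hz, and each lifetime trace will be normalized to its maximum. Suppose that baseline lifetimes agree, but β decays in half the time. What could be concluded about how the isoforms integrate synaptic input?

Solution. The α sensor is the successful relative, and the normal baseline resembles the normal growth: neither tests the contacts that matter. CaMKII remains active because adjacent subunits phosphorylate each other. Without that phosphorylation, α decays roughly ten times faster, so partial failure to assemble could plausibly produce a twofold difference. Normalization changes only the scale, and β would be misjudged a poor integrator.

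Report a difference between sensors, with assembly as a possible cause. Tagging both ends leaves α holoenzymes intact but appears to disrupt β, on evidence from lysate rather than neurons. To go further, express each sensor and a singly tagged counterpart separately in HEK293 cells for two days. Run cleared lysates on Superose 6, compare fluorescent holoenzyme peaks with later ones, and rule out cleavage on a denaturing gel. Where assembly is abnormal, try other linkers, other tag positions or untagged subunits, and repeat sizing and imaging. Attribute the faster decay to β itself only if it persists once both sensors assemble properly.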